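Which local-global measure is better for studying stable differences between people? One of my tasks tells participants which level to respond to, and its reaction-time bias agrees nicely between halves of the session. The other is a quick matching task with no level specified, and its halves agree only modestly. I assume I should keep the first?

Probably keep matching. Retest is approximately stability × √(reliability₁ × reliability₂), and agreement between halves says nothing about stability, meaning how well error-free scores persist. Directed bias shifts between days, so expect retest around 0.3-0.4 despite excellent consistency. Matching bias can approach 0.7, even from reaction times. A modest split-half h from few trials is too imprecise to cap that, even after correcting to reliability with 2h/(1+h). Support for matching times is still slim, so test people twice, bootstrap participants, and choose on the retest correlations.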